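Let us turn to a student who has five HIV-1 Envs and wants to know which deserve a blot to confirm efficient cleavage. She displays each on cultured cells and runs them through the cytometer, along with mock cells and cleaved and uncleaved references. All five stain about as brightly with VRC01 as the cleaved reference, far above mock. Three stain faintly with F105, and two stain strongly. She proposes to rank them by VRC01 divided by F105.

When would that ratio mislead her? It fails when a shielded CD4 binding site pushes both signals toward background, making a cleaved Env look like a poor one. She would then have to judge PGT151 and F105 separately against an expression marker such as 2G12. But all her Envs stain brightly with VRC01, so the site is accessible and her plan is sound. She should subtract mock, take the ratios and compare them with her references. The three with faint F105 go on to the blot. The other two are probably uncleaved or open.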